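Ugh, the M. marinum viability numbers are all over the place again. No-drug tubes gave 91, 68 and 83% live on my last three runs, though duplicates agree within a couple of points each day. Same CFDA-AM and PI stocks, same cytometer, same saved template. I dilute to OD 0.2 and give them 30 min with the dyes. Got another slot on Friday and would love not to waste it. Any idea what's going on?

The likeliest culprit is the state of the starting culture. Tight duplicates point to something shared within each day, and diluting to OD 0.2 doesn't make an old, clumpy culture equivalent to a growing one. Check whether the 68% run came from your oldest or densest flask.

For Friday, start cultures at two or three dilutions so that one reaches OD 0.4 to 0.6 after several doublings. Grow them at 30°C in the dark with consistent shaking and Tween, then let clumps settle for ten minutes before sampling.

Next I'd suspect staining conditions. Dilute CFDA-AM just before use, since it hydrolyses in water, load at 30°C, and keep the wait before acquisition constant. Wash once into buffer too, because different dilutions carry over different amounts of medium.

Your old plots should help distinguish these. More PI-positive cells suggest culture or handling damage, while more double negatives suggest poor loading or debris. If whole populations have shifted across the saved gates, check the bead QC and set gates from that day's controls.

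Use the slot to compare mid-log and older cultures, each with your current CFDA-AM and a fresh aliquot, alongside heat-killed, single-stained and buffer-only tubes. If even mid-log cells with fresh dye read low, plate them and compare colonies with cytometer counts before blaming the cells.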